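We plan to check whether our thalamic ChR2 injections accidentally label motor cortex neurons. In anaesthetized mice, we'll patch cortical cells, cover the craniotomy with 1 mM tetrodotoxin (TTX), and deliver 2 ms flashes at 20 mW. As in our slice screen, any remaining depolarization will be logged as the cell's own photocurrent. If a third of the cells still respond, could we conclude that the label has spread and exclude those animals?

You would be identifying a signal by elimination, using a blocker whose completeness you know from a different preparation. That inference holds only if every alternative source is also shut off in the new setting. Anything that escapes gets assigned to the one explanation left on your list.

The alternative here is synaptic release from correctly labelled thalamic axons. In slices, TTX suppresses it unless you add 4-aminopyridine. In living motor cortex at about 20 mW, direct synaptic potentials continue in TTX alone, and only indirect ones are eliminated. We don't know why the preparations differ. Your screen would therefore count ordinary thalamic targets as opsin-expressing cells, and you could throw away well-injected animals.

That result would not demonstrate spread. With this dose and light, persistence is just what monosynaptic input produces, without any rescuing drug. To distinguish the possibilities, first confirm that current injection no longer elicits spikes, then add 20 mM NBQX and 30 mM AP5 to the surface. These glutamate antagonists should abolish a synaptic response and spare an intrinsic photocurrent. Also examine cortical sections for labelled cell bodies. If the response disappears and the sections show only axons, keep the animal and record that cell as directly connected.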